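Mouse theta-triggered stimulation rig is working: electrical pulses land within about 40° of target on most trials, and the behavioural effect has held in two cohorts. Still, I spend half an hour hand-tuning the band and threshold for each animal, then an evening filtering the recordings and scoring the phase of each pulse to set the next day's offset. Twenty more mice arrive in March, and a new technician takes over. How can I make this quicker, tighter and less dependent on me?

Script your routine and freeze it before March. Your accuracy already supports the effect, so prioritise consistency.

1. Calibrate from five minutes of movement, setting the band to the theta peak ±2 Hz and the threshold to a power percentile that reproduces your past choices.

2. Score pulses automatically, interpolating across artefacts before filtering. Report circular mean error, spread and trigger rate, using occasional sham triggers as a clean reference.

3. Measure loop delay once and compensate using the current theta period. If past offsets barely drift, fix one per mouse, since daily corrections may chase noise. Otherwise, update only for errors above about 15°.

4. Replay old recordings to confirm the script matches your tuning, then have the technician run two mice unaided from a checklist with pass limits.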